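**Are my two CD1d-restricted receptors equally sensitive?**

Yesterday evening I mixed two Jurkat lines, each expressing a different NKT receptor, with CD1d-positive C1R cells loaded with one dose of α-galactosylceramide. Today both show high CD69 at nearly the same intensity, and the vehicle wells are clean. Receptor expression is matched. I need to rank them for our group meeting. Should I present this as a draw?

Matching overnight values can arise because CD69 builds to a ceiling, giving the weaker receptor time to draw level. That can mask a sensitivity gap of roughly tenfold, so you cannot declare a draw yet.

Repeat the coculture and harvest at about 4 hours, along with anti-CD3 controls of equal duration. Compare both CD69 brightness and the percentage positive. Support for that exact time is limited, so confirm with a short time course that the stronger line is above background and still rising when you harvest.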